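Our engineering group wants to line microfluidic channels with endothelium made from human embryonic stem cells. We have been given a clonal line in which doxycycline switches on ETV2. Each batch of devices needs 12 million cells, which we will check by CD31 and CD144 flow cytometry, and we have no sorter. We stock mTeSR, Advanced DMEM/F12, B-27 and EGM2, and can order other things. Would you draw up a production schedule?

Order plain DMEM/F12, and keep conversion separate from growth. It is tempting to induce in a rich medium to get more cells, but expect only about a third to be endothelial in Advanced DMEM/F12 and about four fifths in mTeSR. Plain medium can exceed 95%. Insulin, present in both richer media and in standard B-27, lowers purity, although it does not account for the entire difference.

1. On day −1, dissociate to single cells and plate on Matrigel in mTeSR with 10 µM Y-27632. Use about 2 million per well of a six-well plate, within a range of 100,000–300,000 cells/cm². The population shrinks during induction, so start crowded.
2. On day 0, check that the surface is almost covered. Wash off the mTeSR and add plain DMEM/F12 with 1 µg/mL doxycycline and nothing else.
3. On days 1 and 2, exchange it for fresh medium of the same composition.
4. On day 3, look for continuous cobblestones, lift with Accutase, count viable cells and measure the CD31+CD144+ fraction. If it is low, examine the medium formulation and starting confluence first.
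5. Replate on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2 for two days. B-27 is appropriate now that induction is over. Serum-containing EGM2 tends to give fewer cells at slightly lower purity.
6. On day 5, count and stain again.

Calculate yield at each harvest as viable cells harvested × double-positive fraction ÷ cells seeded, using the original stem cell input. Expect less than one on day 3 and a few after expansion. If your final yield were three, two wells would just meet your target, so you would plate three.

Experience with embryonic lines is thin. Compare 1, 2 and 3 million cells per well in three independent runs before committing devices, and test barrier function in the expanded cells, since markers cannot guarantee it.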